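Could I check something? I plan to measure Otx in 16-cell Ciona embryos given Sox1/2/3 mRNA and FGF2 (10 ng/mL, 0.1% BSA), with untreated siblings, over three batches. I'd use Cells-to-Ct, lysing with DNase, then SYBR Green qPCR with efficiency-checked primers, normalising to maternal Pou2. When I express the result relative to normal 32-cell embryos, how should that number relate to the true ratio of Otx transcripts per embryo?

Normalising to Pou2 gives a per-embryo ratio provided that each embryo holds the same amount of Pou2 mRNA at both stages. Cleavage divides the egg's contents without growth, so doubling the cell number does not double a maternal transcript. Decay could matter, since a twofold loss by the 32-cell stage would halve the reported ratio. However, the stages are only about half an hour apart, and such rapid loss, or a comparable response to Sox1/2/3 or FGF2, is unlikely.

Genomic DNA could also give an Otx signal, because SYBR Green does not distinguish its product from that of cDNA. Yet these embryos carry only roughly 30 to 130 copies of the locus, dechorionation for injection removes the surrounding maternal cells, and DNase should destroy most of the remainder. The residue might affect the nearly silent untreated siblings, which a no-RT reaction would reveal, but should be negligible beside active Otx transcription.

The efficiency-corrected number should therefore approximate the true ratio of Otx transcripts per embryo, with no correction for cell number. A value of 0.5 means about half as many transcripts as in a normal 32-cell embryo.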